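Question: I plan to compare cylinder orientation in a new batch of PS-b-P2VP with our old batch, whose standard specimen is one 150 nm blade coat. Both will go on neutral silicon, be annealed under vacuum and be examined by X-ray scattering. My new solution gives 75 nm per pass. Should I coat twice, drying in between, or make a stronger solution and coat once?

Best answer: One of your routes puts a boundary inside the specimen and relies on heat to remove it. But heat also starts the material ordering. When local ordering is faster than mixing, each side can settle on a structure of its own, which then obstructs further mixing.

Your twice-coated film might therefore start out as two 75 nm films. If thin films prefer a different orientation, you would blame the new batch for something the coating did.

In PS-b-PMMA, two blade coats can order differently from one of equal thickness, even after a long anneal, probably because each layer microphase-separates before the boundary heals. For your polymer this is only a suspicion, and the direction is unknown.

Make the stronger solution and coat once. If you later need two passes, check that their thicknesses add, and anneal a lone 75 nm coat to see how each layer is likely to start. Then compare cross-sections of single and double 150 nm films after the full anneal, to see how the layers join and whether the two routes agree.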